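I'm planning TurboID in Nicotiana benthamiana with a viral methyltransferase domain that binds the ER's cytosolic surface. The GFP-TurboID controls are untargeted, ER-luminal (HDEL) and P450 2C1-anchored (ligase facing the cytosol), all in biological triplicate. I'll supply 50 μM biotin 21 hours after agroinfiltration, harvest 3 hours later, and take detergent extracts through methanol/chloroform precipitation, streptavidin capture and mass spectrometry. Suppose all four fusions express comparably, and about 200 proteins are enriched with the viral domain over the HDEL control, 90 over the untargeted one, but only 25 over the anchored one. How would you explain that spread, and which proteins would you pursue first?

The spread reflects how closely each control matches your bait's location, and I'd pursue the 25 first, especially those also enriched over the other two controls.

Could labelling spread too far for those locations to mean anything? Reactive biotinyl-AMP is charged and short-lived, so very little crosses the ER membrane, and indiscriminate labelling would have made comparably expressed controls look alike. HDEL barely samples the cytosol, so the 200 include ordinary cytosolic bystanders. Untargeted GFP removes those but undersamples the ER surface, leaving general residents among the 90. The anchored ligase shares that surface, so proteins exceeding it are your best candidates for specific neighbours of the viral domain.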